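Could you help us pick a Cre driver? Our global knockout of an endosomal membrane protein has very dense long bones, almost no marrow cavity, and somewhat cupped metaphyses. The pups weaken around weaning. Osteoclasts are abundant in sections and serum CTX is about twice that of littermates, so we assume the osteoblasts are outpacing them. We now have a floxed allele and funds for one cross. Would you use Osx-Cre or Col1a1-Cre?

Hold off on both, because you may need an osteoclast driver. CTX at that level is compatible with almost no resorption per cell, probably because the enlarged bone surface houses so many cells. Normalizing to TRAcP 5b has not been established as a remedy, and losing an endosomal protein could impair TRAP secretion too. Let a direct resorption assay choose the cross.

1. Collect spleens from about six knockouts and six littermates, before the pups decline. Your mutants have too little marrow, and controls must come from the same tissue.
2. Use wild-type variability to set the lowest mutant/wild-type ratio you would accept as normal.
3. Put one million splenocytes in each well of mineral-coated 24-well plates, with 25 ng/ml M-CSF and 50 ng/ml RANKL. Feed every other day for seven days. Run longer cultures on bone slices and measure CTX in their medium, since coatings cannot test collagen digestion.
4. Count multinucleated TRAP-positive cells in parallel wells. Clear the assay wells with 10% bleach and measure the resorbed area.
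5. Divide resorption by osteoclast count for each pup, then calculate the mutant/wild-type ratio and its confidence interval.

If osteoclasts form and the whole interval is under your margin, resorption is defective regardless of serum, and I would use an osteoclast driver such as Ctsk-Cre. Rudimentary ruffled borders, weak acridine orange signal, or rescue by restoring the gene would strengthen that call. If few osteoclasts form, investigate differentiation. If the interval crosses the margin, add pups.

If it clears the margin on bone, the cells are intrinsically capable, though conditions in the animal could still restrain them. Choose an osteoblast driver only once calcein labeling shows increased formation.

Given the cupped metaphyses, also measure serum calcium, parathyroid hormone, and gastric pH. Your gene may support stomach acid secretion, in which case its loss could add rickets. An osteoclast-specific deletion would separate the two effects.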